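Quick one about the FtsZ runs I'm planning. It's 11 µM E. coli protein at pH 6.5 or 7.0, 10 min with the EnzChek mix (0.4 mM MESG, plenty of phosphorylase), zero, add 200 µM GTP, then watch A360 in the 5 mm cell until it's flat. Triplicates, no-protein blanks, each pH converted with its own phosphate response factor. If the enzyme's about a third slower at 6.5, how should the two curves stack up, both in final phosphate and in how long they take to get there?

Both curves should finish at about the same phosphate level, close to 200 µM, and the pH 6.5 run should take roughly 1.5 times as long to get there.

The endpoint is set by the GTP you add. FtsZ releases one phosphate per GTP, and pH changes how quickly it works through the supply. At two-thirds of the rate, the same job takes three-halves of the time, so 10 minutes at pH 7.0 would become about 15 at pH 6.5. Both curves should rise fairly steadily and then bend over as GTP falls and GDP accumulates.

I did wonder about saturation, since 200 µM phosphate exceeds the kit's usual upper limit of about 150 µM. That limit goes with the standard 0.2 mM MESG, though, and you have 0.4 mM, so half of it will still be there at the end. The optics are comfortable too. With an extinction change of roughly 11,000 per molar per centimetre near the kit's usual pH, complete conversion in a 5 mm cell would add about 1.1 absorbance units, and it will add less at your pH values. With plenty of phosphorylase keeping pace, the flattening will reflect the GTP being spent.

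The raw A360 plateau will be lower at pH 6.5 because the product gives less signal there, but your separate response factors correct for that. The ten-minute preincubation also consumes contaminating phosphate in the protein and buffer before you zero, and the blanks cover phosphate in the GTP and background MESG breakdown.

After subtraction and conversion, expect two curves of similar shape and height, with the pH 6.5 one stretched about 50% along the time axis. The initial slopes or times to half-maximum will give you that ratio more precisely than judging when each goes flat.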